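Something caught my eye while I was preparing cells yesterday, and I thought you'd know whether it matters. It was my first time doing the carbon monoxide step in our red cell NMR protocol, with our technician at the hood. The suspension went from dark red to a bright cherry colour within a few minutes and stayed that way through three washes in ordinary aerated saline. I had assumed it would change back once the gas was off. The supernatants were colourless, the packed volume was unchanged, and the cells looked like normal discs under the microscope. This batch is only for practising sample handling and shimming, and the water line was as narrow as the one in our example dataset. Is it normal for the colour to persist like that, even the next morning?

Yes, that's normal, even the next morning. The cherry colour is carboxyhaemoglobin. Haemoglobin binds carbon monoxide over 200 times more tightly than oxygen, so washing removes the dissolved gas but very little of what is bound. Reversal in air is slow, especially in a cold, capped tube.

That persistence is why the step is useful. It keeps the haemoglobin diamagnetic, preventing the paramagnetic deoxy form from building up and broadening your lines. Your narrow water line fits with that, and the colourless supernatants, unchanged packed volume and normal discs suggest the cells came through well.

Keep the batch capped, refrigerated and dark, since bright light drives carbon monoxide off the haem. Before your next shimming session, let it reach probe temperature and invert it gently, as settled cells can spoil the line shape.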